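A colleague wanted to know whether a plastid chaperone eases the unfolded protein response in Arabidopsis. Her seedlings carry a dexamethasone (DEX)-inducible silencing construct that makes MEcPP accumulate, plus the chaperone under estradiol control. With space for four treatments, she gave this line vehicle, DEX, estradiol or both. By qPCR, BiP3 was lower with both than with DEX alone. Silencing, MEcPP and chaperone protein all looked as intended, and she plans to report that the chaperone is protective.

That conclusion is premature. Estradiol itself can lower BiP3 induction in plants with no estradiol-inducible construct, while leaving silencing and MEcPP intact. Evidence for this is limited, so she should measure it herself.

Provided DEX induction is established, she should replace her unstressed groups with the parental silencing line. Run four groups together: parent with DEX plus vehicle (1) or estradiol (2), and chaperone line with DEX plus vehicle (3) or estradiol (4). Average y = Ct(reference) − Ct(BiP3) within groups. The chaperone's effect is (y4 − y3) − (y2 − y1). Similar drops in both lines point to estradiol.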